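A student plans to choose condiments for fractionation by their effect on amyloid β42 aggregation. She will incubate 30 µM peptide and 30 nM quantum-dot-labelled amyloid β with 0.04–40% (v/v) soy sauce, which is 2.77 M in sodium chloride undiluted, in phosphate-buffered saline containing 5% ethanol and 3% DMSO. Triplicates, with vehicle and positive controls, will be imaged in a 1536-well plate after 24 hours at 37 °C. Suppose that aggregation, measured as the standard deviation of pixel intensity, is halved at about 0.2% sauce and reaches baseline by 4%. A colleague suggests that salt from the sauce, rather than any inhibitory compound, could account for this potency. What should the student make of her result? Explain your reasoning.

Let's list what the sauce wells contain that the vehicle wells lack, starting with salt, which can alter aggregation and isn't cancelled by this control. At 0.2% sauce we add about 5.5 mM sodium chloride to a buffer already holding roughly 140 mM. A 4% increase would have to halve aggregation, which is implausible. At 4% sauce we add 111 mM, but extra salt in this range generally promotes amyloid β aggregation by screening charge repulsion. At 40% we add 1.1 M and may also shift the pH or destabilise the dots, so we shouldn't lean on those wells.

We also add brown colour, and dimming an image lowers its standard deviation even if the aggregates remain. However, we would need to lose about half the signal. Sauce diluted 500-fold, over a millimetre or two, should absorb roughly a few percent at most.

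So we can read the half-effect at 0.2% as inhibition by sauce components other than salt, and soy sauce is a reasonable choice for fractionation. A matched sodium chloride series would answer the colleague directly, and we expect it to show essentially no effect at an added 5.5 mM.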